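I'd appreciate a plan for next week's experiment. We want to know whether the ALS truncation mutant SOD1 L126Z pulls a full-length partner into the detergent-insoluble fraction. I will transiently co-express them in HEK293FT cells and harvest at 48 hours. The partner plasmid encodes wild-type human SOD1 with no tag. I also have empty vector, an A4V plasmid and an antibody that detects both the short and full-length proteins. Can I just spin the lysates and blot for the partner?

Go ahead with the ordinary pelleting assay and use the full-length band in the pellet as your readout. That reading fails when a partner becomes insoluble unaided. The engineered monomer F50E/G51E does so, reaching roughly A4V levels when overexpressed untagged for 48 hours in these cells, even though fluorescent fusions of the human monomer appear soluble. Your partner is untagged wild type, which dimerizes normally and barely pellets, so you can follow the standard procedure.

1. Transfect partner plus L126Z, with partner plus empty vector as the usual negative control. Keep the amount of partner plasmid and the total DNA equal. Include an A4V well as a positive control for fractionation.
2. Harvest at 48 hours and lyse similar numbers of cells in your usual nonionic detergent buffer with protease inhibitors. Treat every sample identically.
3. Spin the lysates and save the supernatants. Wash the pellets in the same buffer and spin again to remove soluble carryover.
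4. Dissolve the pellets in SDS sample buffer. Run both fractions on a gel that separates truncated from full-length SOD1, recording what share of each fraction you load.
5. Blot and quantify unsaturated bands. Confirm that L126Z and A4V have reached their pellets, so that a negative result for the partner will be meaningful.
6. Correct for the shares loaded, then divide the partner's pellet signal by its supernatant signal. Compare this index with and without L126Z across at least three independent transfections.

A consistent increase means that L126Z brings wild-type SOD1 into the insoluble fraction, which answers your question. No increase means that you detected no such effect at this time and expression level. Word the conclusion in terms of insolubility during overexpression, since fractionation does not show whether two proteins occupy the same individual aggregates.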